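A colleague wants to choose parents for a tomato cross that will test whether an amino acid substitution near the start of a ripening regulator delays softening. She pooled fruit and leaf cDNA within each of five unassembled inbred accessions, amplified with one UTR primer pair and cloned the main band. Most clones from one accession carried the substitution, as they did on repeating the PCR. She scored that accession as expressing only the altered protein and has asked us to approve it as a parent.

The cross should wait, because this parent may also express the ordinary protein. An inbred line can have duplicated first exons feeding the same downstream exons. If their 5′ UTRs differ, a minority transcript can amplify well enough to supply most clones. Her repeat used the same primers and would have shared any bias.

She should first examine the reference for additional exon copies, looking many kilobases upstream. Identical copies there could have diverged in her material.

The essential change is to amplify all five accessions with at least two non-overlapping 5′ UTR forward primers, one close to the start codon and one more distant. Each gets its own reaction with a common 3′ UTR primer. The apparently ordinary accessions need this too, since they could conceal the substituted form.

Fruit and leaf should be handled separately, as expression may differ, and every product size should be cloned. About twelve clones per reaction, counted separately, is a reasonable start. For 95% detection of a form at amplicon frequency f, she needs ln(0.05)/ln(1−f) clones, which is 29 for one in ten. Deeper sampling will not undo unequal amplification.

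Next she should classify clones by UTR and coding sequence jointly, checking singletons against the other reaction. A rare variant tied to a distinctive UTR points toward another copy. A single call is acceptable when both primers support it and only splice variants recur besides it, although a divergent copy could escape both. Otherwise she must sequence the locus and upstream DNA, assign transcripts to copies or alleles, and report each confirmed form.

Copy-specific genomic PCR, with absences verified by sequencing, will then show what each candidate parent carries. If the choice depends on which form dominates in fruit, she should use 5′ RACE from a shared exon. Any claim of lost function needs complementation.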